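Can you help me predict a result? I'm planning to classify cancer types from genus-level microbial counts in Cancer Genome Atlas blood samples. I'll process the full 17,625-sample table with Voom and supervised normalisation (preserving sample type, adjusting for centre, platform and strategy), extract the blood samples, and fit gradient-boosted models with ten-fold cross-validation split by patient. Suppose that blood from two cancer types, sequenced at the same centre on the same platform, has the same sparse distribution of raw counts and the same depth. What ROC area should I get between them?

I start from the fact that the raw counts carry no information about which of these two cancers a patient has. For a classifier to succeed, the processing would have to add something that tracks the label.

Could the normalisation do that? Voom turns a zero into a log value that depends on library size, and supervised normalisation then subtracts fitted technical effects. A genus absent from every sample can therefore acquire different values in different batches, and boosted trees can exploit even tiny offsets if they are consistent. Across the whole atlas, where cancer type is entangled with centre and depth, that could produce impressive but spurious accuracy.

For this pair, though, I can't find a route. The depths match, so zeros transform alike. Centre and platform match, so both groups receive the same corrections. The preserved variable is sample type, which is blood for both, and cancer type is never given to the normalisation. Fitting on all 17,625 samples before cross-validation lets the held-out samples influence the coefficients, but those coefficients apply equally to both groups. Any further sample-specific adjustment depends on counts that have the same distribution.

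The remaining covariate is sequencing strategy. If one group were mostly RNA sequencing and the other whole-genome sequencing, the correction could separate identical counts. Blood in this atlas was collected mainly as a germline DNA reference, so I expect the strategy to match too, and a glance at the metadata would confirm it.

I therefore predict an ROC area of about 0.5, with chance scatter of roughly 0.05 if there are fifty to a hundred patients per group. A value well above that would send me looking for an unmatched covariate or cancer labels leaking into the pipeline, and I would not read it as microbial biology.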